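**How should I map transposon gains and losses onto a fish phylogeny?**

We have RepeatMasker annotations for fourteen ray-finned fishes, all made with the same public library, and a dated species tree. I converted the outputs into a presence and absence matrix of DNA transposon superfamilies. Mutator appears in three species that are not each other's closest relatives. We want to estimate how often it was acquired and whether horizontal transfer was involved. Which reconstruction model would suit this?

Confirm that the families behind those three presences have Mutator transposase support before fitting any model. RepeatMasker simply repeats the library's classification. One wrongly assigned consensus can turn a zero into a one, which your reconstruction will then explain as an evolutionary event. Horizontal transfer can produce a patchy distribution, but so can a naming error.

Rebuild that column as follows.

1. Collect the consensus of every family that contributed a Mutator hit, and translate it in all six frames.
2. Compare the translations with reliable transposases spanning the Mutator-like element (MULE) clades and other superfamilies, especially hAT and P. Remove the tested entries from this panel. Hold back some known, divergent MULEs too, and make sure that your procedure accepts them.
3. Add the candidates to a curated DDE domain alignment, for instance with MUSCLE's profile alignment. This is the decisive test: all three catalytic residues and their flanking conserved blocks should correspond. Use a maximum-likelihood tree for ambiguous candidates, omitting any that cannot be aligned.
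4. Accept a family lacking the domain only if its termini and target site duplications connect it to a validated family. Duplications of 8–11 bp, inverted repeats or a zinc finger are insufficient by themselves.
5. Search all fourteen assemblies by tBLASTn with a transposase from each known clade, and put the hits through the same tests. The library may have missed real families in the other eleven species.
6. Score presence from validated families alone. Record the other species as "none confirmed", and keep their raw counts in a supplement.

Ancient elements may have lost the domain, so failure does not demonstrate absence, and whether vertebrates carry true MULEs is uncertain on this evidence. If nothing passes, you have no supported Mutator gains to reconstruct. Give other patchy columns the same examination, without assuming that they share Mutator's problem.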